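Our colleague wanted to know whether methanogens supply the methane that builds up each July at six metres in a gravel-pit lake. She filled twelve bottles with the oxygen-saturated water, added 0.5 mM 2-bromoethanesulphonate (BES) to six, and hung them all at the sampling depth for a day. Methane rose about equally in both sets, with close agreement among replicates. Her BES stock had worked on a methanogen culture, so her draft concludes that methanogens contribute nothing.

The conclusion needs independent evidence, because BES can itself stimulate methane production in sunlit, oxygenated water, sometimes many-fold and without detectable methanogen activity. Her comparison measures:

control rate − BES rate = eM − S

M is methanogenic production, e is the fraction inhibited, and S is the extra net production BES causes elsewhere. Her inhibitor could have worked perfectly while S replaced the lost methane. Neither the culture test nor the close replicates put a ceiling on M.

For now, she should report no detectable net effect of BES. The repeat should go as follows.

1. Above all, quantify methanogen mcrA and 16S rRNA genes and transcripts at the start and end, especially in untreated bottles. Absence at adequate detection limits would support a minor role. Expression plus a decrease under BES would support a contribution of undetermined size.

2. Incubate both sets in light and darkness. Add a high-light treatment near 500 µmol photons per square metre per second, and sterile-filtered water with and without BES to reveal abiotic production. Similar rises under BES and high light suggest phototrophs, although light also suppresses methane oxidation.

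3. Sacrifice triplicates several times during the first day, tracking oxygen. Compare slopes with two-sided tests, and fit longer runs piecewise.

4. Normalize transcripts to recA and compare phnJ (methylphosphonate cleavage), pmoA (oxidation), and the pigment-synthesis reductases DPOR and COR. Higher DPOR and COR under BES would warn that other organisms are responding.

5. Calculate each treatment's carbon isotope source signature from methane concentrations (C) and isotope values (δ), assuming negligible oxidation: δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial). Stimulated methane can fall below −55‰, so a light signature cannot identify methanogens.

Cancellation is an inferred possibility, and the phototroph explanation rests on limited correlation, which the suggested dark and filtered controls help check. Since stimulation varies within a lake, she should sample several dates and apply no fixed correction.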